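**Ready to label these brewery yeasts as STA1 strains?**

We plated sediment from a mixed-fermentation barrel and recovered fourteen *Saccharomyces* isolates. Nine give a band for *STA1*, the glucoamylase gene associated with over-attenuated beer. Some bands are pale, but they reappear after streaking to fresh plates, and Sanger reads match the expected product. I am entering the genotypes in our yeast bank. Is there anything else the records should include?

**Best answer**

They should include how much *STA1* there is per genome. A colony from a mixed sample can remain PCR-positive through repeated streaking with less than a thousandth of a carrier's template. That trace gives a perfectly good Sanger read, so neither of your checks establishes the genotype.

1. Using equal amounts of DNA, run replicate qPCRs specific for *STA1* and for a single-copy reference such as *ACT1*. Add a known carrier, a known negative and an extraction blank.
2. Inspect the melting curves. Plot Cq against log10 input for a dilution series to get each amplification factor, E = 10^(−1/slope).
3. For each gene, compute E^(carrier Cq − isolate Cq). Divide the *STA1* result by the reference result.
4. Accept ratios near 1, allowing a few-fold difference for ploidy. Enter ratios around 0.001 or below as "trace signal", and retest individual colonies for anything between.

These rough guides come from limited bacterial evidence, so check them in your yeasts by genome sequencing a high isolate, a low one and any doubtful ones.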